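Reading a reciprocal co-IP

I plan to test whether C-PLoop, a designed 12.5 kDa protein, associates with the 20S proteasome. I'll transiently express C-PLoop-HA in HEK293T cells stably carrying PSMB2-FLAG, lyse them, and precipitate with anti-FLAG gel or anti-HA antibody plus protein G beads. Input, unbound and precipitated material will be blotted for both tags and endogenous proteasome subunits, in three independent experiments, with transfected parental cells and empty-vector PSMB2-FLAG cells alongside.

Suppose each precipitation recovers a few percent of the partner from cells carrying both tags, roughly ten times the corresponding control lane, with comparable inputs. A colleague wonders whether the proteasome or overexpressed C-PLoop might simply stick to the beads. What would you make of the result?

Sticking to beads would not require the tagged bait, so it would appear in your controls too. Transfected parental cells show how much C-PLoop-HA binds anti-FLAG gel without PSMB2-FLAG. Empty-vector PSMB2-FLAG cells show how much proteasome binds anti-HA antibody and protein G without C-PLoop-HA. With comparable inputs, your colleague's explanation predicts similar bands in the experimental and control lanes. You instead have a tenfold difference in both directions, so background binding accounts for only about a tenth of each signal.

Recovering a few percent of the partner is ordinary for a co-IP. Proteasomes are abundant, only some of each partner will be bound at once, and complexes dissociate during washing. The endogenous subunit blots of the HA precipitate will show whether the rest of the particle accompanies PSMB2.

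Reproduced across your three experiments, this is good evidence that C-PLoop specifically associates with the 20S proteasome in HEK293T lysates.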